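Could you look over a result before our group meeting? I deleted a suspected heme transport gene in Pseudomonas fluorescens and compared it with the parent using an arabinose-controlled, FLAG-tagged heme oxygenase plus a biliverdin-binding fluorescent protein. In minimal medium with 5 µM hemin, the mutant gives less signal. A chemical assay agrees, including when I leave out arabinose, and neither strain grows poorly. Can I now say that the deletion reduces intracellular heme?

So far you can say that it reduces heme in cells carrying your sensor. Leaving out arabinose may still leave some oxygenase, and your mutant could respond to that drain differently from its parent while growing perfectly well. Your chemical assay sampled those same potentially altered cells. Without the sensor, the difference could persist, vanish or become an increase.

Here is what I would do.

1. Make empty-vector versions of both strains. This matters more than anything else below. Grow them alongside your induced and uninduced sensor strains, all in one batch of medium with 5 µM hemin, and harvest at the same time. Start replicates from separate colonies.
2. Run the chemical assay on everything and correct for biomass.
3. Work out R, mutant heme divided by parent heme, for each of the three conditions. Base your claim about the gene on the empty-vector R alone.
4. Subtract log(R with empty vector) from log(R with sensor), and put a confidence interval on the difference using your biological replicates. If it clearly excludes zero, the construct influences your result, however well the cultures with and without arabinose agree.
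5. Do an anti-FLAG blot on uninduced cells, with an empty-vector lane for comparison. Finding oxygenase tells you that the promoter leaks, although it does not prove the mechanism behind a changed ratio.
6. Measure the empty-vector pair by both pyridine hemochrome and porphyrin fluorescence, as these can point in opposite directions. Subtract an unheated blank for the fluorescence method, which strips iron from heme and would otherwise count existing protoporphyrin too. If they continue to disagree, say that the direction is unsettled.

Your deficit may well survive. There is too little evidence to give you odds of a reversal or a factor for correcting your current numbers, so present them as provisional.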